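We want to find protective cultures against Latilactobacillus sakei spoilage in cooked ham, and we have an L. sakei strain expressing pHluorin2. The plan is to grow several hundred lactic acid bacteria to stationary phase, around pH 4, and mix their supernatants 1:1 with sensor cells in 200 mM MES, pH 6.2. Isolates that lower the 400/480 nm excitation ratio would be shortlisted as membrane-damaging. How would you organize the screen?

Settle whether the supernatants need neutralizing before you screen. In a Listeria innocua sensor, acidic, lactate-rich supernatant from one nisin-producing Lactococcus lactis strain dims pHluorin2 and removes both excitation peaks in this same buffer. Adjusting it to pH 6.2 prevents that. A flattened spectrum still gives a ratio, so your planned readout would conceal the failure. Whether L. sakei behaves alike needs checking.

1. Split your most acidic known producer and non-producer supernatants. Bring half of each to pH 6.2 with 1 M NaOH, and give the other half a matching volume of water.

2. Incubate them with sensor cells for 30 minutes, alongside medium and permeabilized controls. Scan excitation and measure the pH in the wells.

3. If the controls fail or the adjusted halves lose their peaks, fix the assay before continuing. If the raw halves retain both peaks and match their partners in ratio and pH, your buffer can handle samples up to that acid load. With any other outcome, neutralize the whole collection before adding cells.

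4. Where adjustment is needed, aim for pH 6.2. If titrating hundreds of samples is impractical, a shortcut that rests on bench experience is to bring them to roughly pH 5.5–6.5 for the first pass. Diluting until the measured well pH stays at 6.2 avoids NaOH, but can hide weak producers.

5. Read emission at 520 nm after excitation at 400, 440 and 480 nm. Calculate 400/480 only where the 440 signal is lower than the average of the other two. This catches flattened spectra, though it has not been shown how it affects the accuracy of a hit list.

6. Rerun every failing sample at pH 6.2. Throwing these out could cost you real producers.

7. Shortlist isolates whose accepted ratios fall toward the permeabilized control, and confirm each with fresh supernatant adjusted to pH 6.2.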